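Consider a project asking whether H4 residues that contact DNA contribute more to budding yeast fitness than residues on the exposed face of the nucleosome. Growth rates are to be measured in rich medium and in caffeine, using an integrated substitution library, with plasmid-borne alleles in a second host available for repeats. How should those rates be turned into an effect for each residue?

Simply subtracting wild-type growth would charge the residue with every difference between two strains. Some H3/H4 alleles lose sensitivities on plasmids in a new host and others grow worse, so the measurement cannot depend on the substitution alone.

Write the mutant's difference from its control as D = A + S, ignoring measurement noise. Here A is the allele's effect as an integrated copy in a defined background, and S collects everything peculiar to the strain tested. The library gives A + S1, and the plasmid gives A + S2. Two measurements cannot fix three unknowns, and present evidence does not say which S is smaller. Averaging need not cancel them.

We must therefore shrink S by construction. Integrating at HHT2-HHF2 in a verified haploid, then crossing in the HHT1-HHF1 deletion, removes plasmid dosage. Treating a wild-type cassette identically controls for marker and host. Comparing several independent, sequenced integrants exposes accidents in individual clones. A cross then reshuffles unlinked changes, so a defect that remains with the allele supports A.

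Compare the two nucleosome surfaces using D from strains that pass these tests.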